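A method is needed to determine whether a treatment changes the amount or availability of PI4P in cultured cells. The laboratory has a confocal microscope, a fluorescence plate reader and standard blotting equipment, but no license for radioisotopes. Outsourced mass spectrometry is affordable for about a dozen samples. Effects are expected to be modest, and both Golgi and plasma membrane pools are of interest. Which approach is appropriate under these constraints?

Use live-cell confocal imaging with a PI4P biosensor as the main assay, and reserve mass spectrometry for confirmation. Imaging separates the Golgi and plasma membrane pools, and following each cell before and after treatment helps reveal modest effects.

GFP-P4C from SidC is a good first choice for seeing both pools. Single P4M from SidM is a useful second probe, because its lower affinity makes decreases easier to detect, although its plasma membrane signal is weak. Coexpress Golgi and plasma membrane markers to define the regions independently, and image dim cells 18 to 24 hours after transfection at 37 °C. Measure each background-corrected compartment-to-cytosol ratio relative to baseline and vehicle. Start with 20 to 30 cells per condition on each of four days, treating days as replicates. Validate with 100 nM GSK-A1 for the plasma membrane and a PI4KIIIβ inhibitor, such as PIK-93 at about 250 nM, for partial Golgi depletion. Titrating these shows how small a change you can detect.

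Biosensors report accessible lipid, so use the twelve samples to measure amount at the best dose and time: five independent vehicle and treatment pairs, plus two inhibitor controls. Confirm that the facility routinely measures phosphoinositides, and follow its quenching and acidic extraction protocol with internal standards. Ask whether it separates isomers, since many methods report total PIP, which is mostly PI4P. Request PI and PIP2 from the same samples.

If both readouts fall, there is probably less PI4P. Probe loss with unchanged mass suggests masking or redistribution, but a small loss from one pool can also disappear in a whole-cell measurement. Testing whether the treatment displaces purified probe from PI4P liposomes addresses masking directly. Unchanged labeling does not exclude masking, since a tight probe may outcompete a lipid binder. This is uncertain for PI4P probes, but if you suspect binding, lower PI4P partway with the inhibitors above and check whether the treatment then reduces labeling further.

For cells that transfect poorly, anti-PI4P immunostaining is the best alternative, with separate fixation and permeabilization conditions for each pool. I would skip ELISAs and lipid dot blots here, as they lose location and their variability can swamp a modest effect.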